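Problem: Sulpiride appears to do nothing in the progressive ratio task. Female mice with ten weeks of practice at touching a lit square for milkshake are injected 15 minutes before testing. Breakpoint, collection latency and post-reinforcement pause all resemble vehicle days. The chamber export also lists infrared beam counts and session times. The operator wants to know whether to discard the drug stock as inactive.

Spontaneous movement can decline under dopamine blockade too weak to disturb well-practised, cued actions. Reward collection is one such action, so normal latencies cannot rule out motor suppression.

Before discarding anything, divide each beam's count by session minutes and compare drug with vehicle within each mouse, keeping front and rear separate. If rates have dropped, treat the stock as active and try a longer wait, such as 40 minutes, before increasing the dose. Evidence for this pattern is limited, so check it with another D2 antagonist.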